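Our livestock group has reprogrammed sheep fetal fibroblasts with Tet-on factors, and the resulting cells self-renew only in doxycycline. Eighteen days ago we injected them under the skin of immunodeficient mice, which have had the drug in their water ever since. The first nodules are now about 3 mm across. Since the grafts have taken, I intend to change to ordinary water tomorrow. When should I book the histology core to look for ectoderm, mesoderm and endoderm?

Leave the doxycycline in until the nodules are nearly 10 mm across, welfare limits permitting, even if that takes another month or more. An established graft can still depend on the induced factors. Halving its diameter removes almost 90% of its volume, which a 3 mm nodule cannot spare.

Book collection for seven days after that later withdrawal, when three-lineage markers may already be present. Check size every day, and collect early at half the starting diameter or at 5 mm. This schedule comes from limited pig experience, so confirm how quickly your sheep grafts regress.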